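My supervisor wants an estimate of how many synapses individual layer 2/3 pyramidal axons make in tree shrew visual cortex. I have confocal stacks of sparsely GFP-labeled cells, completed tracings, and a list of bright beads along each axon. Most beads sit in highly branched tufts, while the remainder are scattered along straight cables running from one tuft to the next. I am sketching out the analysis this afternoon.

Summing the beads is tempting, but GFP shows me a bulge whether or not it contains vesicles. In the equivalent cat cells, tuft swellings nearly always make synapses, whereas about half of the cable swellings do not, often holding just mitochondria. A plain sum could thus exaggerate the cables' contribution almost twofold.

I will keep two counts and begin with S = tuft beads + 0.55 × cable beads, showing alternatives with cable factors of 0.4 and 0.7. Because tufts dominate, the total should be fairly insensitive to that choice, though the cable estimate will not be. I will log bead sizes and my detection cutoff too.

These factors come from limited cat material labeled with horseradish peroxidase, so they are placeholders for tree shrew and GFP. To replace them, I need correlated serial electron microscopy of preselected beads, large and small, from tufts and cables in several cells. Each fraction will be the beads with vesicles and a postsynaptic density divided by all beads fully examined. I will check agreement between cells before combining them.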